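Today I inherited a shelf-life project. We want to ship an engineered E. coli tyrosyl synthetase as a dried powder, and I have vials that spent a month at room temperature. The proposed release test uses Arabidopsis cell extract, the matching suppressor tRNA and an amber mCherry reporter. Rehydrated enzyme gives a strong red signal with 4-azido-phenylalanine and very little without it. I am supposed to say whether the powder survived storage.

A ruined vial might pass this test. In tobacco BY-2 lysate, this analogue and tRNA yield reporter without added synthetase, probably because native enzymes do the charging. The evidence is slim, and I cannot assume Arabidopsis behaves either way. I will therefore run matched wells that omit only the enzyme, keeping the analogue and tRNA. Only a repeatable increase over those wells shows surviving activity. If they are equally bright, the powder is either dead or masked by the extract, and I will retest with less analogue or tRNA.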